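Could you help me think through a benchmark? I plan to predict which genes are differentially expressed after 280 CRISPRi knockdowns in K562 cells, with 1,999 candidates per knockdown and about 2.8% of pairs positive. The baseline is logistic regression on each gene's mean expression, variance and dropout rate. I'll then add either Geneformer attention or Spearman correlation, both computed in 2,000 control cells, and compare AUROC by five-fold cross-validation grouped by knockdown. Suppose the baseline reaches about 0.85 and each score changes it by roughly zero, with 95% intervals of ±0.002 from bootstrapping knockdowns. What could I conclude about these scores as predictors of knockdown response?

Scoring gene pairs by AUROC comes from network inference benchmarks, typically simulated or microbial networks in which positives are direct regulatory edges. That use assumes that labels represent direct regulation and are not readily predictable from the target alone. CRISPRi responses have neither property. They include downstream and stress effects, and well-expressed genes are more easily called differentially expressed. The baseline accounts for this detectability, while grouping by knockdown tests prediction for new perturbations.

The main concern is that indirect effects could swamp a real signal for direct targets. There are about 560,000 pairs and 15,700 positives. AUROC is the average fraction of negatives that each positive outranks, so lifting a subset from 0.85 to 0.95 adds roughly 0.1 times its share of positives. A subset of 10% would add 0.01 and be obvious, whereas one of 1% would add 0.001 and could be missed. Direct targets may well be that rare, especially if few knockdowns hit transcription factors. However, the stated goal is predicting the response, and indirect changes are part of that response. Dilution limits claims about direct regulation without undermining this benchmark.

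A second concern is that the baseline leaves too little room for improvement. Yet 0.15 remains, 75 times the interval's half-width, and the baseline gives each gene essentially the same prediction for every knockdown. A useful pairwise score would supply exactly the information it lacks. Label noise consumes some of that room, but is unlikely to consume nearly all of it.

The supported conclusion is that neither score, as entered in this model, adds practically useful prediction of K562 knockdown responses beyond mean expression, variance and dropout, with gains above about 0.002 AUROC excluded. This is an informative null result. It leaves open whether the scores predict anything alone or encode a small set of direct interactions.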